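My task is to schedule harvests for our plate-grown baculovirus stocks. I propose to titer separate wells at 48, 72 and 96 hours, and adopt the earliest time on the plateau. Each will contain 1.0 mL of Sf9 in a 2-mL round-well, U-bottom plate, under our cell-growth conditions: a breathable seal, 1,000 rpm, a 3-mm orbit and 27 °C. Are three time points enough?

A time course assumes that conditions hold steady, yet here the shaking stays fixed while the things being shaken expand. Expanding particles settle ever more readily, so elapsed time gets tangled up with loss of suspension. My Sf9 would begin well mixed, swell with infection, and then sink. I could mistake an erratic late titer for the plateau and build the schedule around it. Extra time points wouldn't cure that.

Infected Sf9 require about 1,200 rpm in this setup, even though 1,000 grows healthy ones. The gap sounds slight, but 1,000 delivers only about 70% of the acceleration. I'll use 1,200 for both the time course and later production, keep my three harvests, and check for sediment immediately at each one before trusting its titer.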